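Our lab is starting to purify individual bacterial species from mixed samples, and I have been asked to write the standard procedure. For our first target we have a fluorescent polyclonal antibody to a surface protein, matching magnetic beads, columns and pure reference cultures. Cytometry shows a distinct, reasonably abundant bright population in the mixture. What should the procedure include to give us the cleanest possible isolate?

Build it around this order: antibody, beads, trypsin, column. Going directly from beads to column can bring along unrelated bacteria that adhere to your target, a problem that neither antibody specificity nor rinsing solves.

Specify 15 minutes with antibody at room temperature and 15 minutes with beads at 4 °C, washing after each. Have users remove the last supernatant carefully, because serum carried over from buffers suppresses trypsin. The key instruction is to incubate the resuspended pellet in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C. Magnetic capture, three column washes and elution without the magnet complete the run.

This can release adhering species while leaving the target labelled and retrievable, but experience across antigens is scant. Require a paired run, with and without enzyme, for every new target. Unlabelled events should become scarcer in the eluate without more target reaching the flow-through. If target is lost, digest more briefly. Draw gates from your reference cultures, because polyclonals can stain other species dimly, and require culture and sequencing to catch contaminants hidden in fluorescent clumps.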